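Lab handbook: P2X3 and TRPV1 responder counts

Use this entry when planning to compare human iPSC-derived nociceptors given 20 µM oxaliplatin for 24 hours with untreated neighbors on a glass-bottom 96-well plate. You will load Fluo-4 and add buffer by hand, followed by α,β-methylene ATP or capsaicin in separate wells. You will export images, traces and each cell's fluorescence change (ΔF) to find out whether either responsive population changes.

1. **Fix a ceiling for the responder cutoff before comparing treatments.** Place it above untreated buffer noise and below clear agonist responses. This exposure makes some neurons respond to plain buffer, which drives up the standard mean + 3 SD cutoff and conceals any agonist responses under it. The effect is established in one line and pipetting setup, so watch for it in ours.

2. **Hold acquisition settings constant.** The ceiling is in intensity units and will not transfer between settings or microscopes.

3. **Calculate and plot each well's buffer mean + 3 SD.** Compare treated and untreated wells from the same plate, and examine the largest buffer signals in the traces and images. If movement or drift explains the spread, retain the higher cutoff and correct the acquisition, because a cap would score artifacts as responses.

4. **Otherwise, count cells whose agonist ΔF exceeds the well's cutoff or the ceiling, whichever is smaller.** Quiet wells keep their normal cutoff, while real buffer transients can raise it only so far.

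5. **Tabulate the percentage with buffer ΔF above the ceiling.** Rerun the comparison without these cells, since they may score positive regardless of the agonist.

6. **For capsaicin wells, consider 3 µM tetrodotoxin in both groups.** It removes buffer responses and spares TRPV1 responses. Whether P2X3 responses are spared is unsettled.

7. **Recount with no cap and with several ceilings, including and excluding buffer responders.** This reveals whether your conclusion depends on scoring. Some decreases remain: P2X3 responses fall after this exposure even with a cap.

Is the cap sure to work? No. It is a serviceable rule, but it has not been shown to beat other rules for accuracy, and its yield of true responders is uncertain. Apply it wherever real transients raise the cutoff, and withhold any claim that rests on a single ceiling or on buffer responders.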